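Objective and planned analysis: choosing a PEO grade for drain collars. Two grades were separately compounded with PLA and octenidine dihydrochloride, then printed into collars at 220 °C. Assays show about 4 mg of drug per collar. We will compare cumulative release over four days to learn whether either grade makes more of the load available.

Ordinarily, one would select plain buffer using the supplier's solubility figure. That figure may no longer apply, because octenidine processed this hot can become sparingly soluble while staying potent. Both grades could falsely appear to trap it.

The main comparison will instead use 2 wt% Tween 20. We will reproduce the collars' heating on neat drug and measure its solubility there at 37 °C. The minimum volume is 12 mg, three times the load, divided by that solubility in mg/mL. As this approach has had little testing, a water arm will show whether surfactant was needed.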